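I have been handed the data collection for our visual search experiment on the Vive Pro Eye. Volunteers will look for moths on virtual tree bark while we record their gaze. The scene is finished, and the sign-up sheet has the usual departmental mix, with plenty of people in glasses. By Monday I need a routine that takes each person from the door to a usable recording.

Simply fitting the headset and pressing calibrate could cost me trackable people. Glasses tend to push the rubber light-blocking flaps against the headset lenses, where they cover the infrared illuminators. Asking whether the picture looks fine won't catch this, because the view may be untouched.

So my main job is to fold those bottom flaps down while easing the headset over the frames, then check that they stayed down, at every fitting. I'll also switch on early to reduce fog. There is no established warm-up time, so I'll check that both sets of lenses stay clear when worn.

Then I calibrate with glasses on. A failure means headset off, check flaps and fog, refit, and retry. Only afterward will I ask about their own contacts. These fixes come from informal observation, so I'll log whether they help.

I should still expect poorer accuracy and precision with glasses. I'll validate each eye on head-fixed targets covering the moths' positions and depths, and refit if the error would confuse neighboring moths.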